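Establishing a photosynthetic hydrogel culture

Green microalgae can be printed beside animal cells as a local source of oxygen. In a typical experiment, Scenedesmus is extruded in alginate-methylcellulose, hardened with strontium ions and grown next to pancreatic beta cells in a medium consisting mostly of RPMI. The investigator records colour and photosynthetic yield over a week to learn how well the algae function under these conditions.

The usual practice is to choose compatible ingredients and put freshly hardened gels straight into the final medium. However, that transfer can itself be lethal, with the algae failing only days later. To prevent it, immerse the gels in the algae's TRIS-phosphate medium, prepared without ammonium, for five minutes immediately after crosslinking. Then replace it with co-culture medium. Duration matters, since a wash lasting seconds achieves little. The effect is documented for only one strain, and a new system should be checked by following yield in soaked and unsoaked gels for a week.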